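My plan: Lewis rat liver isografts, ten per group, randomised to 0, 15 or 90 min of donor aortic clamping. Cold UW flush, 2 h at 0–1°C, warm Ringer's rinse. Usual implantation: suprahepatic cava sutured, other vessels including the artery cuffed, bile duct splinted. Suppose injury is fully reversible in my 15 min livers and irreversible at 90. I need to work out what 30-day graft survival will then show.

After orthotopic replacement, the recipient depends entirely on the graft, so irreversible liver injury should become an early death. Lewis-to-Lewis transfer removes rejection as a competing cause. The question is whether handling adds enough damage to blur the groups.

The solutions come first. UW limits cell swelling, but it is viscous and rich in potassium, so residual solution can disturb the heart at reperfusion. The Ringer's rinse removes it, while also warming the tissue and raising its oxygen demand before blood returns. To matter, that extra warm exposure would have to push the 15 min grafts past recovery. A brief rinse and normal implantation are unlikely to do so, although a long delay after rinsing could. Storage at 0–1°C does not freeze tissue in UW, and two hours is far within the rat liver's cold tolerance.

The hardware also has side effects. Cuffs can twist or promote thrombosis, the caval suture can leak, and the splint can obstruct or slip. Any resulting death could be mistaken for ischaemic graft failure. However, these steps are shared across randomised groups, and the 0 min group measures their toll. In practised hands that is roughly zero to two animals in ten, whereas obscuring the contrast would require losing about half or more. Restoring arterial flow also protects the bile ducts, and necropsy can usually distinguish a technical fault from diffuse graft necrosis.

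Thirty-day survival should therefore be high and similar in the 0 and 15 min groups, roughly eight to ten of ten each, and zero or close to it in the 90 min group. Most 90 min recipients should die of primary non-function within hours to a few days. The 15 min grafts may show a larger transient enzyme rise than controls without a survival penalty. These results would place the tolerance limit between 15 and 90 min without locating it further.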